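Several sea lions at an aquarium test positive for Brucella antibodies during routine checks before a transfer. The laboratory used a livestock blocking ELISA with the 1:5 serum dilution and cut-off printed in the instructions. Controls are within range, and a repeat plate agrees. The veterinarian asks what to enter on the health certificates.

Establish a sea lion dilution before certifying anything. At livestock strength, serum from another species may block the kit's antibody nonspecifically, and repeating the plate repeats that error. Run duplicates at 1:5, 1:10, 1:20 and 1:40 on sera from culture-confirmed sea lions and dozens of known negatives, meaning previously seronegative captive animals without wild contact or compatible illness. Among dilutions producing no false positives, adopt the one detecting the most confirmed cases, because excessive dilution loses them. Retest the reactors there, treating the setting as provisional until checked on independent sera.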